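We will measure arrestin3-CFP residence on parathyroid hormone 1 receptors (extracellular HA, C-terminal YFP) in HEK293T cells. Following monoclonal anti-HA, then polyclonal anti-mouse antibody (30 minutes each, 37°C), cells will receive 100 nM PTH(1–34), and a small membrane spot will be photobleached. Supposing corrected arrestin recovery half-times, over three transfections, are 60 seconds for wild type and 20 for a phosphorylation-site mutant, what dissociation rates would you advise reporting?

I would report apparent dissociation rate constants of about 0.012 s⁻¹ for wild type and 0.035 s⁻¹ for the mutant. These follow from k = ln 2/t½ for single-exponential recovery and correspond to mean residence times of about 87 and 29 seconds. Arrestin therefore leaves the mutant roughly three times faster.

The conversion assumes that fluorescence returns when bleached arrestin leaves a stationary receptor and is replaced from the cytosol. Free arrestin crosses a small spot in roughly a second or less, so its supply should not limit either recovery.

I considered whether incompletely cross-linked receptors could instead carry fluorescent arrestin into the spot. For that to create the difference, the mutant would have to escape immobilisation substantially more than wild type. Both carry the same extracellular HA tag and receive the same antibodies before agonist, and changing cytoplasmic phosphorylation sites should not affect that binding. A primary antibody followed by a polyclonal secondary builds large, effectively stationary clusters, and 30 minutes for each step is ample. Any small mobile remainder should be shared by both constructs, adding a minor recovery component to each without generating a threefold separation. The YFP tag also lets you see this directly, since receptor fluorescence bleached in the same spot should stay dark while arrestin recovers.

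Fit each cell separately, average within each transfection, and give the mean and spread across the three transfections, with the half-times and recovered fractions alongside. The term “apparent” is appropriate because these are exchange rates measured in living cells at 100 nM PTH(1–34). The result supports the conclusion that the mutated phosphorylation sites help stabilise the receptor–arrestin3 complex.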